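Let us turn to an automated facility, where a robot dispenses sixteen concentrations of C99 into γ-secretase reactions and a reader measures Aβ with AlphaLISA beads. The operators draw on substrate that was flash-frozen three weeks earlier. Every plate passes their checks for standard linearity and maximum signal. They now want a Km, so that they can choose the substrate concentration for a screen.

These counts arise when antibodies hold donor and acceptor beads close together, just as in AlphaScreen. An aggregate can do that too. This is the suspected, though unproven, reason that frozen C99, especially after a week, can give erratic low-substrate readings beneath a strong plateau. Synthetic standards miss it, so both plate checks can pass while Km is wrong. The operators should titrate C99 immediately after purifying it, then serially dilute real low-substrate reactions. They should fit only where calculated concentration times dilution factor holds steady.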